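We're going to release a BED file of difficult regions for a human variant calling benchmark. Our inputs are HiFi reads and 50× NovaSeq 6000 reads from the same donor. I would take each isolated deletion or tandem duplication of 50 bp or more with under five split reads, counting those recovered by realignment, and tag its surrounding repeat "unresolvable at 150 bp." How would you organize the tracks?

Organize them by measured cause, because your rule would tag many resolvable junctions. Among unsupported human variants in Illumina data, some three quarters of duplications and two fifths of deletions differ detectably from the reference. Usually, too few reads capture those junctions correctly.

Start with a HiFi consensus of each allele, validated against fully spanning reads so that consensus mistakes don't masquerade as read errors. Slide a 150 bp window across its breakpoints, scoring every position against the reference with and without the variant. Expected support (ES) is the share of windows that favor the variant. Next, align the NovaSeq reads to the allele with BWA-MEM and tally perfect matches spanning a breakpoint.

Pilot this on a few dozen loci alongside supported ones, keeping deletions and duplications apart, and then assign tracks.

- Use "uninformative at 150 bp" for ES below 0.3.
- Use "distinct junction, few clean reads" for ES of at least 0.5 with under five perfect reads, after rechecking the allele.
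- Use "review aligner and caller thresholds" when both values are high.

Put intermediate and unmeasured loci in a "cause unassigned" track, and retain their long-read calls.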